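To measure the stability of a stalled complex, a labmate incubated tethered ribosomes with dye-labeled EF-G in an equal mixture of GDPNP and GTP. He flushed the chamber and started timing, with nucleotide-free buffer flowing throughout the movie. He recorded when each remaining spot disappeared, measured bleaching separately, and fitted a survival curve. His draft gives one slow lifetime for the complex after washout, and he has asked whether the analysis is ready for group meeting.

The buffer flowing during the movie contains no nucleotide, and that settles the main concern about an experiment that uses both GDPNP and GTP.

When both are free in solution during observation, ribosome-bound EF-G seems able to lose the analog and take up either one. GTP lets it hydrolyze and leave, whereas another GDPNP prolongs its stay. This mechanism, inferred from kinetics, makes the slow lifetime depend on the mixture and calls for several ratios at a fixed nucleotide total.

Here the mixture was gone before the clock started. No GTP is available to rescue a stalled factor, and no free analog is available to renew the stall. The loading ratio can affect how many spots he starts with, but the two nucleotides cannot compete during the timed interval. A ratio series is unnecessary.

His ordinary survival fit is appropriate. He should count spots that outlast the movie as censored, subtract the measured bleaching rate from the fitted loss rate, and invert the difference. He can then present it as he intended, as the lifetime after washout.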